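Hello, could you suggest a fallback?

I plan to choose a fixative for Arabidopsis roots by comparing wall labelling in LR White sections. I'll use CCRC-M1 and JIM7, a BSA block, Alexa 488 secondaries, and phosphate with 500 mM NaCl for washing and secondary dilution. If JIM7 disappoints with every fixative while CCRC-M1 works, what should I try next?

Start with what all your trials have in common. An abundant supporting ingredient can limit every condition in a screen without ever being tested itself. In Ilyonectria fungi, DNA delivery nearly fails in the customary sorbitol but works in mannitol, for unknown reasons.

Your untested constant is salt. Limited experience shows that the CCRC concentration can make JIM labelling erratic, probably through weaker binding, so you might discard good fixatives.

Before replacing the anti-rat secondary, use 100 mM NaCl for JIM7's washes and secondary dilution, keeping 500 mM for CCRC-M1. Run adjacent JIM7 sections at both concentrations, with known positive tissue and no-primary controls. If specific signal recovers, repeat the fixative comparison at 100 mM. If the positive tissue stays faint in both, check the antibodies.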